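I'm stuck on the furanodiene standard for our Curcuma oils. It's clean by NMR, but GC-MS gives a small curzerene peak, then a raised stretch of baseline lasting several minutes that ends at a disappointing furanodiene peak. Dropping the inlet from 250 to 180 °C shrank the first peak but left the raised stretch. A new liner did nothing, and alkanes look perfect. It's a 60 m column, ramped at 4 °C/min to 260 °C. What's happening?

Your furanodiene is almost certainly undergoing a Cope rearrangement to curzerene on the column. Curzerene formed in the inlet gives the first peak, while molecules converting along the column elute between the two compounds, creating the plateau. That's why cooling the inlet only shrank the peak.

To confirm it, check for curzerene spectra across the plateau, then rerun with higher flow. More furanodiene should survive. The cure is to elute it cooler and sooner:

- Use a 10–15 m nonpolar column with a 0.1 µm film and about 2 mL/min of carrier, if your MS pump allows.
- Aim to elute it at around 100–120 °C, heating further only afterwards. A steeper ramp alone raises the elution temperature and can make things worse.
- Use cool on-column or programmed temperature injection if available.

Some conversion may persist, and I wouldn't expect to eliminate it on 60 m. For dependable numbers, use HPLC on C18 with acetonitrile and water, detecting near 215 nm, or quantitative NMR if the oil gives a resolved signal.

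If you must keep this column, integrate both peaks and the plateau and report an approximate combined furanodiene and curzerene value. The oils may contain real curzerene, including some formed during distillation. Check germacrone too, since it rearranges similarly to β-elemenone.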